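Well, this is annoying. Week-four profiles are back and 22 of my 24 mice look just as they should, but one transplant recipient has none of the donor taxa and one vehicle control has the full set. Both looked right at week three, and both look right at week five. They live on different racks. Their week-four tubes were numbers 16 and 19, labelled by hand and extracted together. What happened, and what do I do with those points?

Tubes 16 and 19 were almost certainly swapped. A handwritten 6 and 9 are easily confused, and neither contamination nor real colonisation would explain a reciprocal change that vanishes a week later.

Check the original tubes, and compare each odd profile with the other mouse's week-three and week-five results. If you have spare pellets with independent labels, re-extract those. Resequencing the same DNA would just repeat the error.

If fresh extractions or host genotyping confirm the swap, correct the assignments and document it, leaving the raw files untouched. Otherwise, exclude those two points, report why, and check that your conclusions hold with them reassigned. Keep both mice in the study, since a mixed model will cope with the gaps.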